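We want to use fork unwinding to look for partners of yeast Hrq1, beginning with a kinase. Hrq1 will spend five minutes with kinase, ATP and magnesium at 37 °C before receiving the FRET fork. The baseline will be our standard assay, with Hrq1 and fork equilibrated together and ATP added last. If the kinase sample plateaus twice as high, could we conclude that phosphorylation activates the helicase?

Adding your treatment also changes the sequence in which the enzyme sees its substrates. That sequence can affect activity in its own right, and its contribution then looks like an effect of the treatment.

Only your kinase sample gets early exposure to ATP. For reasons that are still unclear, this alone can roughly double Hrq1's plateau, with no partner present. Your entire result could therefore appear with a kinase that does nothing, and the low baseline would not show that Hrq1 needs activating.

First compare the two mixing orders without kinase, matching the five-minute incubation and all final concentrations; 2 mM ATP and 10 mM magnesium are reasonable. Then use Hrq1 preincubated with ATP and started with DNA as the baseline for your kinase sample. Include a catalytically dead kinase handled identically, and pursue phosphorylation only if the active kinase exceeds both of these ATP-first controls.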